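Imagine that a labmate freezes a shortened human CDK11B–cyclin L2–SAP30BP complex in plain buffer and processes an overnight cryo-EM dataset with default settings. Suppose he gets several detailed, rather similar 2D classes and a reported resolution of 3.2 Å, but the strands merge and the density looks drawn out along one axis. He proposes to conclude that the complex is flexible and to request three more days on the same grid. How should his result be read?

Similar classes and density stretched along one axis point first to preferred orientation, which can be extreme for this complex on conventional grids. A single resolution figure can hide poorly sampled directions, and detailed classes don't guarantee coverage. He should examine the angular distribution and directional Fourier shell correlation before inferring any motion.

If those reveal gaps, three more days would mostly repeat the views he has. A workable alternative is to freeze with 200 µM of the published 21-residue "cryo-peptide" for this complex. It may compete for the air–water interface, but that is conjecture, and how much it helps isn't established. Detergent, a support film or tilting would be just as legitimate.

To test it, he should make at least two grids with peptide and two without, from one batch in one session. He should then record about 500 movies per grid in similar ice and compare 3D coverage at equal particle numbers.

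He should withdraw the flexibility claim for now and request more time only for a preparation with adequate coverage, choosing plain buffer if it passes.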